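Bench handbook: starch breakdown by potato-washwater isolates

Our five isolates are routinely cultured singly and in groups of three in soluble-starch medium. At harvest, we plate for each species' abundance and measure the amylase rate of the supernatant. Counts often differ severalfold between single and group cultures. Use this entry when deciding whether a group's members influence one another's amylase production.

1. Verify that supernatant rates add, because the prediction is a sum.

2. Measure every isolate's activity alone across final densities covering its single and group counts, at fixed starch and harvest time. Output can plateau, so per-cell extrapolation can create false interactions, even for declining strains.

3. Fit each curve, read it at that isolate's group count, and add the readings. This predicts activity if only growth changes.

4. Subtract this prediction from the observed rate to estimate apparent secretion change.

5. Also report the straight monoculture total, which suffices when every isolate remains on its plateau.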